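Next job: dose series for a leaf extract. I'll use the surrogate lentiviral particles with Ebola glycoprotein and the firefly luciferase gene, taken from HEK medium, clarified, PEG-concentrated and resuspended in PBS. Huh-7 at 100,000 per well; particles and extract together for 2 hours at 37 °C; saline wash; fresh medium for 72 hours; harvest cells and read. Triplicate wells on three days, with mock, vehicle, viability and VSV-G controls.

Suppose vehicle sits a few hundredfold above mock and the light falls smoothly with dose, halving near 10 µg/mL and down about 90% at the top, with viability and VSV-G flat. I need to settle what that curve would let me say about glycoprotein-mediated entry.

During the first two hours, a particle sits in extract, attaches to a cell and begins to be taken up. It must then reach a late endosome, have its glycoprotein cleaved by cathepsins and engage NPC1 before fusing. The wash removes free particles and most extract, but those already attached or internalised carry on. Some will therefore fuse after the extract has gone, so a reversible late block could be underestimated. That could shift the apparent potency, but it would not create inhibition, and a 90% fall shows that few escape at the top dose.

The cell, meanwhile, has two hours of exposure and three days to recover, reverse-transcribe, integrate and make luciferase. Could it be briefly injured, or retain something that inhibits those later steps, yet look healthy at harvest? Viability alone might miss that, but the VSV-G particles meet the same cells at the same time and use the same core and reporter. General damage large enough to remove 90% of the signal should show there too, provided that control is in its linear range. Your remaining signal is also still tens of times above mock, so background is not shaping the curve.

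The two particles do part ways inside the cell, since VSV-G fuses earlier and needs neither cathepsins nor NPC1. An extract acting on those host factors, or on late endosomal trafficking, would give the same pattern as one binding the glycoprotein. That leaves the target open, but all are ways of blocking this entry route.

You could say that the extract selectively inhibits Ebola glycoprotein-mediated entry of pseudotyped particles into Huh-7 cells, with an IC50 near 10 µg/mL under this two-hour exposure and about 90% inhibition at the top dose, without detectable toxicity. The curve would not establish direct glycoprotein binding, the step affected or activity against authentic virus.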